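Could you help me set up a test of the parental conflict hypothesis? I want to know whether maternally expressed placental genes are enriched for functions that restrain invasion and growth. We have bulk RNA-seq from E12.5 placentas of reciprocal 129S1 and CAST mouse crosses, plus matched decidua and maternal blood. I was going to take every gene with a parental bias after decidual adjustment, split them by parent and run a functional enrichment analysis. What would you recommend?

Your answer depends mostly on which genes enter the maternal set. Dissected placentas retain a sliver of uterine cells from the invasion boundary. These are scarce in bulk decidua, so their specialized genes remain undercorrected even when the overall ratio looks perfect. Since those cells interact with invading trophoblast, their genes could produce the very enrichment you predict without being imprinted. Strong bias in both crosses and a lack of decidual or blood enrichment offer no protection.

1. Score autosomal genes by taking the 129S1 allele fraction when it comes from the dam minus the fraction when it comes from the sire.
2. Let r be matched decidual expression over placental expression. Regress score on r for genes expected to be biallelic, take the slope as contamination c, and remove c × r from all scores.
3. Keep significant, replicated biases with a magnitude of at least 0.4. Remove genes whose r exceeds 3 and blood-enriched newcomers. Recheck maternal newcomers at your highest c against a cutoff of about 0.7.
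4. Set the newcomers beside validated imprinted genes. A near absence of paternal calls and little nearby parent-specific methylation point to carryover, though not all imprinting needs methylation.
5. Look up each candidate in spatial single-cell data, or stain for its RNA. If the mother's boundary cells express it, disregard its bulk ratio. Additional expression in trophoblast does not rescue it.
6. Admit a new maternal gene only after showing bias in fetal cells, for example in trophoblast cultures from both crosses. Put most of your effort here.

Now run the enrichment on validated genes, directly confirmed maternal genes and paternal calls that pass the screen, since maternal cells cannot create paternal bias. Use genes with testable allele counts as the background. List the remaining candidates separately as maternally biased in tissue and unresolved in trophoblast. If the confirmed set is too small to test, say so.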